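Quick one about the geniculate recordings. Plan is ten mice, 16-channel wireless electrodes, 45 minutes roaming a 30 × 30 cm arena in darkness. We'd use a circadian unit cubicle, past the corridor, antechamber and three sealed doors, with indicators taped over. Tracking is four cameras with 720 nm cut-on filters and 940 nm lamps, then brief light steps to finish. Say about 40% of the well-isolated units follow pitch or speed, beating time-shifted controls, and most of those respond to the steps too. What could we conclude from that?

The first thing I'd ask about is how dark it really is. A dark-adapted geniculate is very sensitive, and a faint fixed light would sweep across the retina as the mouse raised its head or ran, producing visual responses that looked like posture tuning. Time-shifted controls wouldn't remove that, because the relationship would be real.

For that to explain your result, though, light would have to get past the corridor, antechamber and three sealed doors of a facility built to exclude it. You've also covered the indicators, which are the usual internal source. The lamps are at 940 nm, where mouse photopigments are many orders of magnitude less sensitive than at their peaks, so ordinary tracking illumination is effectively invisible. The light steps come last and can't disturb dark adaptation during roaming. I'd accept this as darkness.

You could therefore conclude that a substantial share of geniculate neurons, about 40% of your sample, carry information about head pitch or movement speed without visual input. Beating the shifted controls shows that the relationship depends on the actual timing of behaviour, beyond what slow fluctuations in the two signals would produce by chance. And 40% is far above the roughly 5 to 10% you'd expect from testing two variables at a conventional threshold.

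The light steps add that most of these same cells are visually responsive. Posture and movement signals are thus mixed with visual signals in individual neurons, so their output depends on what the animal is doing as well as what it sees.

The experiment leaves the source of the modulation open, since vestibular, proprioceptive, motor and arousal pathways could all contribute. I'd report the pitch and speed fractions, their overlap and the spread across the ten mice, and describe the finding as posture- and movement-related modulation of visual thalamic neurons in darkness.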